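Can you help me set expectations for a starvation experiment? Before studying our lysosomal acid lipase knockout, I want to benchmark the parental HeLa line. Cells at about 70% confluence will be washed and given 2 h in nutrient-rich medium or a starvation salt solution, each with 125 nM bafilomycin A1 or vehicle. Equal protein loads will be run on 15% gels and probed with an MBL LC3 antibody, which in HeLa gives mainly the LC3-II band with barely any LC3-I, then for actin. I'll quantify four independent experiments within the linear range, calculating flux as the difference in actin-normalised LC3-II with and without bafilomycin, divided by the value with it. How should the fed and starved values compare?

The faint LC3-I band stands out, because LC3 antibodies often recognise the two forms unequally. That would undermine an LC3-II/LC3-I ratio, but LC3-I never enters your calculation. You are comparing the same species, LC3-II, across all lanes within the linear range, so the antibody's sensitivity to it cancels out.

Starved cells should give the higher flux value. Starvation inhibits mTORC1 and increases autophagosome formation and delivery to lysosomes. Without bafilomycin, LC3-II may rise a little, stay level or even fall, because it is being degraded quickly. With bafilomycin it should accumulate strongly, giving a larger proportional gap than in fed cells, whose basal autophagy should still give a positive value.

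As a rough illustration, a 1.5-fold rise with bafilomycin in fed cells gives 0.33, while a threefold rise in starved cells gives 0.67. Your index cannot exceed 1, so it compresses large increases in turnover. Run all four conditions on the same blot and compare fed and starved values as pairs within each of the four experiments.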